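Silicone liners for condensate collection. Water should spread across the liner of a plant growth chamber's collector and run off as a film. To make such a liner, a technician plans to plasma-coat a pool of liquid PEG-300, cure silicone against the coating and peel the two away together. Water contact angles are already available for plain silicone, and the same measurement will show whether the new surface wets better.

Control the pool's depth first. With PEG-400, transfer needs about 20–30 μm. Beyond roughly 50 μm, expect bare silicone, probably because the coating's wrinkles cannot reach the floor for support. Flood a weighed, plasma-activated dish, drain it tilted upside down under vacuum for about an hour, and reweigh. Depth in micrometres is 10,000m/(ρA), using retained mass in grams, density in g/cm³ and floor area in cm². Because the window is unverified for PEG-300, measure contact angles across several depths, starting below half the wrinkles' peak-to-valley height.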